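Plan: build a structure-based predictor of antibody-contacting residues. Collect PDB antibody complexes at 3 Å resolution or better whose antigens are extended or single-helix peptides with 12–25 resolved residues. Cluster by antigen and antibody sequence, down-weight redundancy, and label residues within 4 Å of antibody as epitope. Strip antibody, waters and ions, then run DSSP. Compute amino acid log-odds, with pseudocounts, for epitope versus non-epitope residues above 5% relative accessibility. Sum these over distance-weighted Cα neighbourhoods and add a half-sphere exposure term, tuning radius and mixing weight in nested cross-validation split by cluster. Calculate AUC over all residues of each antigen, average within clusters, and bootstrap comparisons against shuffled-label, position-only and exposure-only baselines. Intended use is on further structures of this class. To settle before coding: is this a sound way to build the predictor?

A short peptide usually moves among many shapes in solution, then settles into one as an antibody binds. Deleting the antibody from the coordinates does not let it relax, so the predictor sees a bound conformation, trimmed to the residues ordered enough to resolve. That would worry me if the target were free peptides or intact, unbound proteins. Here, the intended inputs are further structures of the same class, so training and use involve the same state.

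I next wonder whether the antibody leaks into the features more directly. Accessibility calculated in the complex would reveal the contacts, but DSSP runs after stripping. Related antigens or antibodies could also let the model memorise examples, which clustering, down-weighting and nested splits address, with the log-odds fitted within training folds as that procedure implies.

From a residue's position on an isolated strand or helix, there is little to hide behind. Nearly every residue will pass the 5% accessibility threshold, and half-sphere exposure may largely report distance from the ends. Spatial neighbourhoods will likewise resemble sequence windows, with some helical periodicity. Since central residues may contact the antibody more often, the model could score well just by finding the middle. The position-only and exposure-only baselines test precisely whether it adds anything, and tuning can reduce the weight of an unhelpful term.

Finally, many resolved residues will touch the antibody, leaving few negatives and noisy individual AUCs. A peptide contacted at every residue has no defined AUC and simply cannot contribute to that measure. Averaging within clusters and bootstrapping should expose the remaining uncertainty, while pseudocounts steady the estimates for rare amino acids. Scoring all residues gains little artificial credit from buried negatives, because these antigens have essentially no core.

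I would go ahead as planned. I am fairly confident that the risk of a misleading evaluation is low for this class of bound structures, although the predictor's advantage over the simple baselines may prove modest.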